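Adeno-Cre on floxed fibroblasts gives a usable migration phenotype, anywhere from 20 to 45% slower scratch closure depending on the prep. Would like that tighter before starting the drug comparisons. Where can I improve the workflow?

My best bet is that the preps differ in how completely they lose the protein, so I'd standardize transduction first. In order of likely payoff:

1. Titrate the virus. Try MOIs of roughly 50, 100, 250 and 500 on counted cells, overnight in a fixed, small volume. Take the lowest dose giving over 90% deletion without toxicity, and use single-use aliquots of one lot. Fibroblasts take up adenovirus poorly, so polylysine can help if you need high doses.

2. Fix the timing. Run one western time course, then always assay after the protein bottoms out, often 4 to 6 days after infection. Avoid extended passaging, since undeleted cells can take over.

3. Pair the controls. Split each prep between Cre and dose-matched empty or GFP virus, ideally at passages 2 to 4, with one serum lot. Test Cre once on wild-type cells, because it can slow growth by itself.

4. Limit proliferation. Replate equal numbers to reach confluence together, and assay in 0.5 to 1% serum. If division still contributes, pretreat with mitomycin C at about 10 µg/mL for 2 hours and wash well.

5. Standardize the wound. Silicone inserts give consistent gaps, though scratches are better if injury matters. Keep the coating constant, image the same positions every 1 to 2 hours, and measure the linear closure rate in at least three wells.

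To find the main source quickly, plot slowing against residual protein or intact allele in any saved samples. A correlation points to deletion, while scatter among replicate wells points to the assay. If both are tight, the preps probably differ biologically, so bank a large batch from each of three or more animals.

For the drug comparisons, put both genotypes with vehicle and drug on every plate, and test the genotype by drug interaction with prep as a blocking factor. That removes much of the prep variation even if some spread remains.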